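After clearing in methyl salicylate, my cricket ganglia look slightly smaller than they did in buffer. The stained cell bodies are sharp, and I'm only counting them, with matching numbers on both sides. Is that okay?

Yes, that's fine. Some shrinkage is normal when ganglia are dehydrated and cleared in methyl salicylate, and most of it happens in the alcohols. It brings the cell bodies a little closer together but doesn't change how many there are. With sharp somata and matching numbers on both sides, you can carry on with the same protocol.

Count by focusing through the whole ganglion or stepping through a stack, since a flat projection can hide one cell behind another. If you later want soma diameters or distances, compare only preparations processed the same way and report them as measurements of cleared tissue.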